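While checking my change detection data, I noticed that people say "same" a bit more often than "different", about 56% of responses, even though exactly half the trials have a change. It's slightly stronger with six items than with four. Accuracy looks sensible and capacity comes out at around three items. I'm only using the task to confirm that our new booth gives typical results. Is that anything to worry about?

No, that's a typical result. People tend to answer "same" when the changed item wasn't one they remembered, and that happens more often with six items than with four. A capacity of around three is also what you'd expect.

The usual capacity formulas allow for this sort of guessing bias, provided you use the one that matches your display:

- For a single probed item, use Cowan's K, which is set size × (hit rate minus false alarm rate).
- For a whole display at test, use Pashler's K, which divides that result by (1 minus false alarm rate).

Save the settings and results as a baseline for future equipment changes, and go ahead and use the booth.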